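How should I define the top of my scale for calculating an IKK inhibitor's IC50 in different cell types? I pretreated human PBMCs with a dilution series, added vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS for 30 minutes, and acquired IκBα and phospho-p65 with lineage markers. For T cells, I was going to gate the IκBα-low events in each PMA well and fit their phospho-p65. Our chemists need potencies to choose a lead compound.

These signals arise when IκB kinase triggers IκBα degradation and p65 becomes phosphorylated. PMA drives this through protein kinase C, and under your conditions essentially every T and B cell responds. The ionomycin requirement familiar from cytokine assays does not leave you a large unresponsive subset to exclude.

Drop the IκBα-low gate. It selects the least inhibited cells at each dose and can make the compound look weaker. Take the median of the entire lineage and calculate, for each marker:

Remaining response = (stimulated with drug − vehicle) / (stimulated without drug − vehicle).

Fit that against log concentration. Use PMA wells for T and B cells. Use LPS wells for monocytes, whose PMA response is too slight for a dependable denominator, and report the stimulus beside each IC50.

Before fitting, confirm that the drug-free T cell peak moved as a whole, since the published experience behind any such expectation may cover few donors. Overlap with vehicle is fine. A large stationary subset calls for checking the PMA, temperature and fixation.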